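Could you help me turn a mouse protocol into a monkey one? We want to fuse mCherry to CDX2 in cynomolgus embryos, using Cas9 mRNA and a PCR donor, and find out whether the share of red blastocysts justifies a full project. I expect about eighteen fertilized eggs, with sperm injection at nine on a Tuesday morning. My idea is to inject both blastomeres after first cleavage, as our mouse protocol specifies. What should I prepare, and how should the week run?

A pilot run on that schedule would understate your attainable yield, and you might abandon a workable project. In cynomolgus embryos, two-cell injection gives a much lower share of CDX2 reporter-positive embryos than zygote injection, even with both blastomeres injected. That is the reverse of the ranking in mice. Waiting for four cells, nearer the monkey's later genome activation, gives the lowest share of all.

Move the injection to Tuesday afternoon, and add CasRx knockdown of POLQ. POLQ drives an end-joining pathway that uses the same resected DNA ends as the homology-directed repair you need. CasRx degrades its RNA temporarily and leaves the gene intact. Expect this to add roughly 25 percentage points to your positive rate.

1. By Monday, PCR-amplify and purify the linear mCherry donor, with homology arms of roughly 800 bp.
2. On Tuesday, make 10 µl of RNase-free mix containing Cas9 mRNA at 100 ng/µl, CDX2 sgRNA at 50 ng/µl, donor at 100 ng/µl, CasRx mRNA at 100 ng/µl and four POLQ guides at 50 ng/µl each.
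3. At three o'clock, six hours after sperm injection, confirm two pronuclei. Inject 1–3 pl into each confirmed zygote.
4. Culture in HECM-9 at 37 °C with 5% CO2. Add 5% FBS from the eight-cell stage.
5. When blastocysts form, score mCherry fluorescence or genotype them. Record the number injected as well, since positives per injected embryo will tell you how many eggs the full project needs.

With only eighteen embryos, put them all into this one condition. Book the injection rig for three on Tuesday, and order the CasRx mRNA and four POLQ guides now.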